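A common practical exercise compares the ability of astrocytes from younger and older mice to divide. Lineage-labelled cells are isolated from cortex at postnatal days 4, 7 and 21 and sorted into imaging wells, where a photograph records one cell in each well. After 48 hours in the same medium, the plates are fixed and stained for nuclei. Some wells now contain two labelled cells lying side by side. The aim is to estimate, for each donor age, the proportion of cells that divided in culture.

Count each pair as a division that took place during the 48 hours in culture, and compare the proportions directly between ages.

Adjacent sisters are unreliable evidence when nobody knows how long they have been together. That is the case in sections of maturing mouse cortex, where sisters separate less with age and many apparently remain in contact. About a fifth of labelled astrocytes are consequently paired on day 21, much as on day 4, despite the near end of proliferation. In this exercise, each well began with one photographed cell. No old pair could have been carried over from the tissue, and a second cell must be new however slowly the sisters move.

1. List the wells that contain one intact, labelled cell in the starting photograph. These form the denominator.
2. Examine the whole of each well after fixation, with the donor age concealed from the scorer.
3. Record a division wherever there are two or more distinct labelled cell bodies, each with an intact nucleus. Include sisters that have moved apart as well as those that touch. Do not count nuclear fragments or a single cell with two nuclei.
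4. Record the remaining wells as containing an undivided cell, a dead cell or no cell.
5. For each donor, calculate 100 × wells with a division / starting wells. Count each well once, because a pair represents one founder that divided.
6. Report cell loss alongside this percentage, since survival after isolation may differ with age. If it does, also give the percentage among wells with surviving cells.
7. Compare ages using donor animals as the replicates.

No EdU pulse or measurement of separation is needed to date these pairs. Report the result as the percentage of plated astrocytes that completed at least one division within 48 hours under the stated culture conditions.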